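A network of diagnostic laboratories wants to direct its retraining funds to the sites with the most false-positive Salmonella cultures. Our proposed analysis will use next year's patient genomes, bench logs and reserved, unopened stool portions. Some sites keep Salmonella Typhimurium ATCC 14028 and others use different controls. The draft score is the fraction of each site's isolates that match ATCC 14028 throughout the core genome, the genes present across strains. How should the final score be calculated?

The draft score could penalise sites for correct diagnoses. Exact core-genome matches in this lineage often come from patients with no known laboratory connection, most likely because the strain's descendants also occur outside laboratories.

Each match will therefore be reviewed before scoring. We will check every handling site's holdings and same-session use, and the patient's contact with laboratories, biological waste, food and animals. Assemblies cleared of contaminating DNA will be compared with the reference for genes of at least 300 base pairs. Engineered transposons implicate a laboratory without separating contamination from infection. New natural plasmids or prophages only favour an outside history, and absence of both decides nothing.

A site without the strain will culture the reserved portion. Sequence-confirmed regrowth counts as a true positive. Failure to regrow after handling beside the control triggers a batch audit. Remaining matches stay unresolved, with symptomatic patients retained provisionally.

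We will allocate funds by the number of independently supported contamination events divided by specimens cultured, listing unresolved matches outside the score.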